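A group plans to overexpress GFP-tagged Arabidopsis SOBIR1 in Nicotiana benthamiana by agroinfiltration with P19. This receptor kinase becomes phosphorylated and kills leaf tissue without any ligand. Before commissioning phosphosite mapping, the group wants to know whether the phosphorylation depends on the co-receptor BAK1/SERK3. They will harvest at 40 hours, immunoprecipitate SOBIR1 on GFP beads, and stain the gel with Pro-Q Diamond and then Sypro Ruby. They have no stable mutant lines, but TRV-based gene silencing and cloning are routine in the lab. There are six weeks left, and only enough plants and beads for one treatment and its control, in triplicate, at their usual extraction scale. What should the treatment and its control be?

The readout is Pro-Q signal divided by Sypro signal in the SOBIR1 band, so both arms must yield enough receptor to stain reliably. With one comparison and no room to scale up, an arm with little protein would waste the experiment.

Silencing NbSERK3 against a TRV control carrying an irrelevant insert is the obvious choice, and it just fits six weeks. Viral infection would be shared, but the plants would still be unequal. SERK3 also supports brassinosteroid signaling and restrains cell death, so weeks of silencing risk stunted, crinkled leaves that infiltrate and express poorly. Sypro normalization corrects modest loading differences, but it cannot rescue a band near the detection limit. Residual SERK3 would also make an unchanged signal hard to interpret.

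Coexpressing kinase-dead BAK1 avoids that history. Healthy leaves receive it together with SOBIR1, and the excess inactive protein should compete with endogenous SERKs. An empty vector control would differ in expression load and in having no abundant partner occupying SOBIR1. Wild-type BAK1 matches both, leaving catalytic activity as the difference, although it may push phosphorylation above the usual level.

P19 is common to both arms, and the cloning fits the schedule. Untagged BAK1 should run well below SOBIR1-GFP, so its own phosphate should not contaminate the band. Earlier death with active BAK1 is a more credible risk, though 40 hours will probably precede collapse.

I would coexpress SOBIR1-GFP with kinase-dead AtBAK1 D416N as the treatment and with wild-type AtBAK1 as the control, at equal bacterial densities in opposite leaf halves, in three replicates. The two checks are that the tissue is intact at harvest and that both BAK1 proteins accumulate comparably in the input. I am fairly confident this gives measurable bands, and less sure that they will differ. A lower ratio would support a contribution from BAK1 kinase activity, while an unchanged one would favor SOBIR1 autophosphorylation without excluding a few BAK1-dependent sites.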